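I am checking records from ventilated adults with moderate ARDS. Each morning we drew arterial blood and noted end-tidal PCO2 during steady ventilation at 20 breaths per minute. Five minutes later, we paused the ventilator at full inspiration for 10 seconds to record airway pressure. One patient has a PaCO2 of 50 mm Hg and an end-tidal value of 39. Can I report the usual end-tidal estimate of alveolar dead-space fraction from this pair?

Such pairs arise when gas from poorly perfused alveoli dilutes the breath and slow lung units empty incompletely. The gap is not fixed: after a 10-second inspiratory hold and a 4-second expiration, exhaled PCO2 averages slightly above arterial, so that breath cannot represent baseline dead space.

Your values were both collected before the pause, which therefore cannot have affected them. Use the ordinary formula, (PaCO2 − end-tidal PCO2)/PaCO2. This gives (50 − 39)/50 = 0.22, which you can report as the end-tidal estimate at those ventilator settings.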